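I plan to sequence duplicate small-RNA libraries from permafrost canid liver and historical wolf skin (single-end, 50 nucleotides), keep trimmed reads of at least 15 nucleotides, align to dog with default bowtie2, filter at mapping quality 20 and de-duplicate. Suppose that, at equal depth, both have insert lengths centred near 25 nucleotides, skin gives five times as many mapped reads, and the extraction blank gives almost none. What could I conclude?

The nearly empty blank argues against laboratory contamination as the source of the reads. Depth and insert lengths match, so skin isn't winning through more sequencing or longer fragments, and both samples are close relatives of the dog reference.

I do wonder about damage. Default bowtie2 needs an exact seed of about 22 bases, so one deaminated cytosine can lose a 25-nucleotide read, which would probably penalise the older liver. To create the whole fivefold gap, though, it would have to remove at least 80% of liver's otherwise mappable reads. That requires roughly one and a half errors per read, or around a quarter of all cytosines altered, which would be extreme for frozen material. Damage could widen the gap but is unlikely to explain it.

Your filters discard multicopy sequences and collapse repeats, so the count measures distinct, confidently placed fragments. Tissue, age and storage also all differ between these two specimens.

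If the duplicates agree, you can conclude that this skin yields about five times as much usable canid sequence per read, consistent with better preservation or less microbial dilution, without attributing that to age alone.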